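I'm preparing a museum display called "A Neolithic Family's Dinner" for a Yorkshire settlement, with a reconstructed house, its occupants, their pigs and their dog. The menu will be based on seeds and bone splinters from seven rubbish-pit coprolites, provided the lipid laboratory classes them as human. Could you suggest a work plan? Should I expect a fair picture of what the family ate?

You could end up serving them the dog's dinner. British Neolithic coprolites with human lipids can contain abundant dog DNA, possibly from a canine producer, though eaten dog or contamination might explain it. Before writing the menu, have all seven interiors shotgun sequenced with adjoining soil and a blank. Ask for human and dog read counts and ancient damage checks. Use pieces showing damaged human DNA and little dog. Where damaged dog DNA greatly exceeds human DNA and both controls, catalogue both results under "possibly canine" and leave those foods off the table.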